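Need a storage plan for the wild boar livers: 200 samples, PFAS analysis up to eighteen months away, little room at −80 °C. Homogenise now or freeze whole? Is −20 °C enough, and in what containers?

Homogenise now and store aliquots at −20 °C. That is enough for PFOS, PFOA and the other perfluoroalkyl acids over eighteen months, and small tubes save both space and repeated thawing.

Trim away the gall bladder, dirty surfaces and shot-damaged tissue, then take about 100 g from several lobes. Blend it partly frozen in a stainless steel blender with no PTFE parts touching the sample. Between animals, wash with detergent and rinse with water and methanol, since boar liver can be high enough in PFOS for carryover to matter. Wear gloves and eye protection and contain aerosols because of hepatitis E, and check local African swine fever rules.

For each liver, weigh three portions of 1 to 2 g into the polypropylene screw-cap tubes you will extract in, and record the masses, so that later drying or separation cannot bias the result. Keep another 30 g or so in a 50 mL polypropylene tube, leaving room to expand. Avoid fluoropolymer cap liners and greaseproof wrapping, and test a few tubes from the lot first. Use freezer-proof labels, bag the tubes, and choose an alarmed freezer without automatic defrost. Keep the reserves in a second freezer if you can.

Precursors such as sulfonamides and fluorotelomer compounds are less dependable in storage. If they are on your list, work cold, freeze promptly and put one 2 mL cryovial per animal at −80 °C, which takes only two or three boxes. If you cannot process the livers as they arrive, freeze the pieces in polyethylene bags at −20 °C and homogenise later, which works just as well for the acids.

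While the blender is out, run a water blank through it each day and store that with the samples. Also make about thirty aliquots of pooled liver as a control for every batch. Analysing three now, if possible, will give you your own evidence of stability.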